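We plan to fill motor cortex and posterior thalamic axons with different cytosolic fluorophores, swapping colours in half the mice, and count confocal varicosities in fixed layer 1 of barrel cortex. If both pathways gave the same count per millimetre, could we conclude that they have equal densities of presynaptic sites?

**Best answer:** Unequal fluorophore brightness is the obvious objection, and your colour swap covers it. However, you would be naming structures from their exteriors, and different contents can produce the same exterior. Beads along purified septin filaments, for instance, look like parts of the protein but are probably stowaway lipid.

Your beads may include mitochondria and hollow thickenings, flattering whichever pathway has more. Perhaps two thirds of corticocortical swellings are synaptic, against nine tenths of posterior thalamic ones. That evidence is thin and comes from different laboratories and methods, so the gap may not reflect pathway at all.

Equal varicosity densities therefore needn't mean equal bouton densities, especially as synapses also occur between swellings. Check each pathway by correlated volume electron microscopy, measuring the synaptic fraction of varicosities (p) and the optically detected fraction of presynaptic sites (s). Compare raw density × p/s. Failing that, report raw densities with sensitivity ranges, varying p and s separately for each pathway.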